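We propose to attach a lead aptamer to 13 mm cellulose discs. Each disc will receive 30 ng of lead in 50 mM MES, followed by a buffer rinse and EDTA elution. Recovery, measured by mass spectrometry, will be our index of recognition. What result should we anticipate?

Your index counts everything that a large surface removes from a dilute solution, and plentiful weak contacts can remove a lot. Cotton used to collect salmon mucus, for instance, lowers protein readings, probably by retaining the proteins. You will measure what stays on the cellulose and DNA, so your error would run upward. I suspect you would see respectable recovery even from a misfolded aptamer.

Dilute buffers tend to let any DNA sequence retain divalent metals, so the medium has to suppress that binding. Please try loading in 5 mM MgCl₂ at pH 6.0, with a 5 mL wash, both cold. The Sepharose benchmark is about 80% recovery, versus 10% on control DNA. For cellulose, confirm that poly-T discs keep little lead and that added cadmium and cobalt wash away.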